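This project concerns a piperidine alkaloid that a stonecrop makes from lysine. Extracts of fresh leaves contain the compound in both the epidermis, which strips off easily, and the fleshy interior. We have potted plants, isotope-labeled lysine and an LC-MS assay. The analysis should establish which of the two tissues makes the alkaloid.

We will feed labeled lysine through the cut bases of whole leaves, peeling and freezing only at harvest. Incubated lupin peels lose nearly all their alkaloids within hours, and stonecrop peels might likewise appear falsely inactive. At several times across 24 hours, we will compare tissues by labeled product per gram and percent labeling, 100 × labeled / (labeled + unlabeled). A source should tend to lead in both. Labeled lysine measurements will test for unequal delivery. Because rapid import remains possible, any assignment will require support from early mass spectrometry imaging.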